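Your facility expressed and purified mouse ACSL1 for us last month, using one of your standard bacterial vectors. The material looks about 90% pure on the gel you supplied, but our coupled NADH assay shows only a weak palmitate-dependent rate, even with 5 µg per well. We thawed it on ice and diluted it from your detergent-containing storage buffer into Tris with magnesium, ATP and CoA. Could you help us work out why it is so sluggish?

Our first suspicion is that ACSL1, a membrane protein, lost activity when diluted out of detergent. These are the causes we would check, in order:

- The enzyme may be aggregating. Dilute a fresh aliquot in storage buffer and assay with 1 mM DTT and Triton X-100, titrating from about 0.006% (0.1 mM) to 0.05%, since the upper end can inhibit. Add 50 µM palmitate from a warm stock so that it stays dissolved.
- The coupling reactions may be limiting. Add 20 µM AMP, which should rapidly consume 40 µM NADH. If it doesn't, replace the myokinase, pyruvate kinase, lactate dehydrogenase and PEP, and include 50 mM KCl, which pyruvate kinase needs.
- Our construct may be at fault. Standard vectors often add a C-terminal tag, which can leave an ACSL pure but sluggish, probably by hindering closure of its C-terminal domain during catalysis. Not every tag does this, so we will check the map for yours today and test any tag we find there.
- The protein may have been inactivated during purification, which a gel would not reveal.

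Run the AMP check first, then compare 0.5, 2 and 5 µg of enzyme with and without detergent at 37°C, using 5 mM ATP, 8 mM MgCl2 and 0.25 mM fresh CoA. Include wells without palmitate and, if available, a known active preparation.

If AMP works but detergent doesn't restore activity, the next step is for us to remake it with an N-terminal tag and a native C-terminus, checking activity in the membranes before purification. Comparing it with the original and untagged versions at equal ACSL1 amounts will show whether the tag was responsible.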